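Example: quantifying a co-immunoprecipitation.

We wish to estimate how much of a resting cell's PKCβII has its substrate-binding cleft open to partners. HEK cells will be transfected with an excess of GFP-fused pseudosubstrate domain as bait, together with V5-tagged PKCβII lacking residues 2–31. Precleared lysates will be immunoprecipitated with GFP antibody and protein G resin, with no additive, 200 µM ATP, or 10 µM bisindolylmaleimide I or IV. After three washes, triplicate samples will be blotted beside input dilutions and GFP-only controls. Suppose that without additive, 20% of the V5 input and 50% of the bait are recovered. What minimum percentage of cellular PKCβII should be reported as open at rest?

The tempting calculation is to divide the 20% of kinase recovered by the 50% of bait recovered, giving 40%, and call that a minimum because complexes are lost during washing. If that number proved badly wrong despite clean GFP controls and linear input dilutions, where would I look?

I would start with the construct. The pseudosubstrate of PKCβII lies at about residues 19–31, so deleting residues 2–31 removes the very segment that closes the cleft at rest. In the intact enzyme, that segment is tethered beside its binding site and strongly outcompetes a partner supplied separately. In this construct, essentially every properly folded molecule lacks that protection. Even if native PKCβII were almost entirely closed, I could get exactly this recovery. The controls establish specific binding and accurate blotting, but cannot reveal that the state being counted was created by the deletion. This problem is certain to apply here.

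Could the deletion also make the inhibitor effects artefactual? I think that is much less likely, because the catalytic domain, including the ATP site and substrate cleft, is intact. Removing the competing internal pseudosubstrate is a sensible way to ask how ATP and the inhibitors affect pseudosubstrate binding, so those comparisons remain useful.

I also cannot assume that binding occurred in the resting cell. Excess bait can capture molecules that open only briefly, during expression or after lysis, and accumulate them over time. Even with full-length kinase, this could push recovery well above the fraction open at any instant.

I would report no minimum percentage for resting cellular PKCβII, neither 40% nor 20%. The data show that roughly 40% of the truncated kinase was bait-associated after correcting for bait recovery, under these conditions. Estimating resting openness would need full-length enzyme near endogenous levels, ideally with a live-cell conformational reporter calibrated against closed and open states.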